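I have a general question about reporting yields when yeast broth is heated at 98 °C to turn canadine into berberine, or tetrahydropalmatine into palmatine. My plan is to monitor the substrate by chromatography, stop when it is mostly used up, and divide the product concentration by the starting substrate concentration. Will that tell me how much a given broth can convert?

That number could miss most of the obtainable product while also crediting the heat with product that was there beforehand.

Fix the timing first. Most of the substrate goes within about 4 hours, but product continues to form long afterward, and by 36 hours you can have roughly four times as much. The missing material is probably sitting in partly oxidized forms.

Allow about 36 hours. The exact time to the plateau is not established, so locate it using sealed replicates with the same air headspace, collected at 0, 4, 12, 24, 36 and 48 hours. Weigh each before and after heating so you can correct for lost water.

For the calculation, measure substrate (S0) and product (P0) in unheated broth, in molar units, and calibrate the product assay up to their sum. With P as the later product concentration, net yield is (P − P0)/S0. Expect anything from a third to about 80%, depending on the broth. Report your own value once samples many hours apart show no further product increase beyond replicate error.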